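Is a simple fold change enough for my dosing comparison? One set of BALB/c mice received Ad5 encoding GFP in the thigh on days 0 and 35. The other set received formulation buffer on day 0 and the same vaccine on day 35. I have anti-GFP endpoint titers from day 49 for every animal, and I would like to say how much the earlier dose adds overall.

Yes. Take the difference in mean log10 titers, calculate its confidence interval, and raise ten to each value to obtain the fold change and its limits.

Trouble arises when controls start with empty Ad5, since anti-vector immunity usually dampens their response to the vaccine and exaggerates the prime's advantage. Reports on that are inconsistent, so test it directly if you ever use such controls. Yours started with buffer and had never encountered the vector before day 35. They represent a true single dose, so your comparison answers your question as it stands.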